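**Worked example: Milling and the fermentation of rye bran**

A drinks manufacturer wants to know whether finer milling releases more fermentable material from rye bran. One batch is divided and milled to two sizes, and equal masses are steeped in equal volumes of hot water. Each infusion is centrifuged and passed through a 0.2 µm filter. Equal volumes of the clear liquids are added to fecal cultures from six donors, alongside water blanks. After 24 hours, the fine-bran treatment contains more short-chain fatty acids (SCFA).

Data like these arise when grinding breaks cell walls and shortens diffusion paths, allowing more material to dissolve. Bacteria then convert that material to SCFA.

When the bran itself enters the culture, there is a competing explanation. Even non-nutritive particles can raise SCFA modestly, with finer ones doing more, and this can persist through 24 hours in 5% glucose. Such experiments call for inert beads of several sizes and masses, tested against particle-free cultures with the same fermentable carbon. Findings vary among laboratories, so anyone culturing with solids should check the effect locally.

Here, however, the infusions were filtered. Neither treatment delivers bran particles to the bacteria, and beads would imitate nothing that differs between them. The ordinary paired analysis is appropriate.

1. Sum acetate, propionate and butyrate for each tube, and average any technical replicates. The donor is the unit of replication.
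2. Subtract each donor's water blank from both treatments. This accounts for SCFA derived from the inoculum and medium.
3. Calculate the fine-minus-coarse difference for each donor, and plot the six values to see whether one dominates.
4. Report the mean difference with its 95% confidence interval. For six donors and roughly normal differences, this is mean ± 2.57 × s / √6, where s is the standard deviation of the differences.
5. To express yield per gram, multiply net SCFA concentration by culture volume, then divide by the mass of bran represented by the added infusion.

If the interval lies above zero, conclude that finer milling released more fermentable material under these steeping conditions. Measuring dissolved carbohydrate in the infusions would help identify what was released. The conclusion concerns this batch of bran, so the manufacturer should repeat the extraction with other batches before changing production.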